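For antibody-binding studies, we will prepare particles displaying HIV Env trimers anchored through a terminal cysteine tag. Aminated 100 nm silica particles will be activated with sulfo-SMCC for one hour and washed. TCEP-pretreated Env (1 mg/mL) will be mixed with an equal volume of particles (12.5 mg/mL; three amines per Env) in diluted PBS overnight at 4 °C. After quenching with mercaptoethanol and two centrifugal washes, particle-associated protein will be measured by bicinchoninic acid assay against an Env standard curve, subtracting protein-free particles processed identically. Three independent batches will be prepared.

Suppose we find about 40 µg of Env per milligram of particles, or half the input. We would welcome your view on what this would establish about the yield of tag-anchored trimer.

The result would establish that about half the Env remains associated with the particles. It would not establish the yield of tag-anchored trimer, for which 40 µg/mg is only an upper limit.

The BCA assay counts adsorbed and covalently coupled protein alike, and subtracting protein-free particles corrects only for particle and reagent background. Could adsorption account for much of the signal? Here it could. Solid 100 nm silica offers roughly 30 m²/g, so the measured loading is about 1.3 mg/m², well within the range of an ordinary adsorbed protein layer. With only three amines per Env, linkers are sparse and most of the surface remains available for direct contact. Overnight incubation at low ionic strength favours electrostatic binding, and two centrifugal washes will not reliably remove a large protein held at several points. Three batches could reproduce that adsorption very well.

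The distinction matters for antibody studies because adsorbed trimers may lie in varied orientations, mask epitopes or detach.

Run parallel couplings with particles whose maleimides have been quenched before Env is added, and ideally with Env lacking the cysteine tag. Compare retention after the usual washes and after high-salt and detergent stripping of analytical aliquots. Protein that resists stripping only when both tag and active maleimide are present provides an estimate of tag-dependent anchoring. Until then, report the figure as total particle-associated Env.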